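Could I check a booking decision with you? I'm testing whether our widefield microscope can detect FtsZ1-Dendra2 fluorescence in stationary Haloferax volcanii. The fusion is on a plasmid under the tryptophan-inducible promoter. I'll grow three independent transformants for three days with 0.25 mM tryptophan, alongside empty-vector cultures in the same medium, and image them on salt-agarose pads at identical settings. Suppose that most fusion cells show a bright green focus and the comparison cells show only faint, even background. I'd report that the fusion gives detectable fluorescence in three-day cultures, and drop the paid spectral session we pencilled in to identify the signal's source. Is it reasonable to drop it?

The session would earn its fee if something besides Dendra2 could plausibly make those foci. Native fluorescence is the first candidate, since old cells can accumulate fluorescent material, and a compact spot isn't automatically a tagged protein. But your empty-vector cells share the age, medium, tryptophan and plasmid backbone, and they show only faint, even background. Salt crystals, pad debris and optical artifacts should likewise turn up in both sets at identical settings.

Could one odd clone be responsible? Agreement across three independent transformants makes that very unlikely. Extra FtsZ1 might conceivably stress cells into making a fluorescent deposit that the controls lack, but that requires a bright new endogenous signal in most cells, precisely when they carry a green fluorescent protein. Nothing you describe favors that over the simple explanation.

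The focus could be aggregated fusion, or contain Dendra2 cleaved from its partner. That would matter if you claimed functional FtsZ1 localization, but you are claiming only detectable fluorescence, and a spectrum would hardly distinguish those forms anyway. Weak induction or poor chromophore maturation in high salt would be worries if the cells were dark, which in this scenario they aren't.

So yes, given that result I would drop the booking with good confidence. Your matched comparison supports the statement that the fusion gives detectable fluorescence in three-day cultures.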